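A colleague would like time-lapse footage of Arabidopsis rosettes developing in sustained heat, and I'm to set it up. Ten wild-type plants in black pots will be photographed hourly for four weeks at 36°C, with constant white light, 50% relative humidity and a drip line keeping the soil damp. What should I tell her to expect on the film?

Whatever I predict has to allow for air that is both hot and only half saturated. Under those conditions evaporation is far faster than the same humidity reading would imply in a cool room. Evaporation does cool things, but only for as long as water arrives quickly enough to sustain it.

The drip line gets water as far as the roots, while the leaves face a vapor pressure deficit near 3 kPa. The roots probably won't bridge that. I'd expect footage of seedlings stalling and possibly dying, which viewers would take as evidence that Arabidopsis can't develop at 36°C.

It can, provided that the air is humid. For weeks in pots above about 32°C, the working rule is at least 80% relative humidity, whatever the watering. I'll start the seedlings for seven days at 17°C, fit a humidifier, and confirm 80% at leaf height once the chamber is hot. As the rule comes from limited experience, a trial tray goes in first. With that humidity held throughout, I'll tell her to expect about a month of new leaves, but no seed.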